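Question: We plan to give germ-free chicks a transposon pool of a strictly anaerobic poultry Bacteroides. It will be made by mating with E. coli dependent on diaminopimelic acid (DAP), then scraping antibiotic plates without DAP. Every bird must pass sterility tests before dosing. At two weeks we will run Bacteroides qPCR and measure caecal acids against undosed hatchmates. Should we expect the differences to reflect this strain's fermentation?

Best answer: Eggshell bacteria are the familiar fear, but your sterility tests address them. Those tests come before the dose, however, and the dose is prepared with another living species. If even a little of it remains, an uncolonised host gives it room to grow and alter the chemistry.

In mice, the donor can appear despite this selection. It usually withstands the antibiotic, and perhaps obtains DAP from its surroundings or escapes needing it. For chicks this is only a suspicion, but carryover could make E. coli acetate or lactate look like your strain's output.

Bacteroides qPCR cannot settle this, so look for the donor directly. Culture the final inoculum aerobically with and without DAP, and shotgun-profile caecal DNA with blanks, undosed birds and a donor spike. Confirm positives by culture and donor markers. Attribute the differences to your strain only if it alone is detected, and give the detection limit.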